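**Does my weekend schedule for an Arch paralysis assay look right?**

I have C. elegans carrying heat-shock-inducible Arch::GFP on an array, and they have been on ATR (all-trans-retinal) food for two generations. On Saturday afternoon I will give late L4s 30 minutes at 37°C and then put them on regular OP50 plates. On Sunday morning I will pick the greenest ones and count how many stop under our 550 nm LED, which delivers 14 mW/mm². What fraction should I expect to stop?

**Best answer:** Expect essentially none, unless you change Saturday's plates. Two generations of feeding will not give you even a useful partial response. Free ATR apparently drops too low within about 6 hours of removal, and Arch needs about 12 hours after heat shock to reach full effect. You would be picking green worms full of unloaded protein, since fluorescence does not depend on ATR.

Seed the recovery plates with OP50 containing 500 µM ATR, hold the worms at 20°C in the dark, and test 12–24 hours after induction. At your intensity, nearly all should then stop.

Moving them off ATR after 3 hours is still too early. If you need regular plates, wait until 24 hours, after which the bound ATR should last at least another day. If you end up inducing without ATR, supply it at 24 hours and wait at least 3 hours before testing.

The evidence is thin, and the depletion time is inferred from behavior. You can check it by running your original schedule beside continuous-ATR and never-ATR plates. It should resemble never-ATR.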